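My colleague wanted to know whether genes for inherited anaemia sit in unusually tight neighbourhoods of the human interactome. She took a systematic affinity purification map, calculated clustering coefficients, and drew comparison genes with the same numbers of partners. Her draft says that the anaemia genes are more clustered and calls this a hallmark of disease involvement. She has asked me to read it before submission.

The claim is premature. Many anaemia genes encode ribosomal or DNA repair complex subunits, which cluster regardless of disease. Systematic mapping and equal degree leave that explanation standing. She needs equally sized non-disease sets with the same counts of broad biological process terms. Because genes carry several terms, she should start randomly and swap single genes, accepting only swaps that reduce the summed squared count differences, until these plateau. She should build 1,000 sets independently and report matched and unmatched comparisons. Only a surviving difference goes beyond annotated function.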